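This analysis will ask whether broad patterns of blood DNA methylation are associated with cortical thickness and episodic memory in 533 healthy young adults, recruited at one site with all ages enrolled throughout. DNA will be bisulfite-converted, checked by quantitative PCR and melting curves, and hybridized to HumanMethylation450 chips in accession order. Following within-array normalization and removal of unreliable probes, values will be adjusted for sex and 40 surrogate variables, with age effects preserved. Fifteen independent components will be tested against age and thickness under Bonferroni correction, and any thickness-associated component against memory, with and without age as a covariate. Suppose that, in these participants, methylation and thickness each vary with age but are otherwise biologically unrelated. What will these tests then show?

Two measures that each change with age will tend to correlate, even when neither influences the other. Because preprocessing preserves age effects, one or more components should capture age-related methylation. Cortex generally thins through young adulthood, so a component that rises with age will tend to be higher in people with thinner cortex.

Processing chips in accession order could add a false association if plate or position tracked the participants' traits. Here, however, all ages were enrolled throughout at one site, so there is no evident route from processing order to age or thickness. The surrogate variables should also absorb the major batch patterns. What remains should behave mainly as noise and will not change the interpretation.

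The thickness correlation expected from age alone is approximately the product of the two age correlations. Illustrative values of 0.6 and −0.3 would give −0.18, exceeding the magnitude of roughly 0.13 needed with 533 participants and fifteen tests. Bonferroni correction will not remove such an association, because it is a real correlation with a shared cause. The same component may also correlate with memory, if memory varies with age.

We therefore expect an age-associated component that, if both age trends are strong enough, is also associated with thickness before adjustment. With age included as a covariate, the thickness association should fall to about zero, as should any memory association arising through age.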